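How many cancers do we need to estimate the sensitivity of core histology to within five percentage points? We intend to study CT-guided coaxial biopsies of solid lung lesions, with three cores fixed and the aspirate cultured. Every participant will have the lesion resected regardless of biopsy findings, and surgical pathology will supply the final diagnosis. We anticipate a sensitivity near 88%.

Best answer: Before calculating, notice that one sample will never be checked for the target disease. This matters when it could reveal cases that would otherwise stay uncounted. In lung biopsy, an aspirate cell block, though weaker alone, does find some cancers that cores miss.

That may well be true of your patients, but it cannot change your fraction. The numerator is cancers found by cores, and the denominator is cancers established at resection, which everyone undergoes. A positive cell block would alter neither.

Keep your specimen handling and use the ordinary calculation for a proportion. For 95% confidence, 1.96² × 0.88 × 0.12 ÷ 0.05² gives about 163 confirmed cancers. Divide by the expected cancer prevalence to set recruitment, and count inadequate cores from cancers as misses.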